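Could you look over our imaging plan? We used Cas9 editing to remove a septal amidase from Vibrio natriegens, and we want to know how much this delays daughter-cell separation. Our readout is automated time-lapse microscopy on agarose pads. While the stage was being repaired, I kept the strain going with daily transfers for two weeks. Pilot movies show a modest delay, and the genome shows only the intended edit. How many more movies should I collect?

Change what goes on the pads first. An amidase mutant can shed much of its growth and separation defect in about five transfers while its genome still looks clean. More movies could simply give you a precise delay for an adapted strain.

Thaw stocks frozen at isolation, or repeat the edit if there are none. Keep several independent clones, including tiny or sticky ones, freeze them at once, and count the editing steps as passages. Note colony size and texture, and film cells directly from those first plates.

Then take the clones and parent through at least as many transfers as your current culture has had, freezing along the way. Film early and late stocks in one session after minimal regrowth. Inspect whatever your software rejects, because adaptation shows in the loss of the longest chains, and these often fail segmentation. Score growth and separation individually, sequence both stages, and complement the edit.

If the delay shrinks, give both values with passage numbers and treat the earliest as your best estimate. The evidence for such adaptation is qualitative and from one species, so this comparison is how you learn whether yours does it.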